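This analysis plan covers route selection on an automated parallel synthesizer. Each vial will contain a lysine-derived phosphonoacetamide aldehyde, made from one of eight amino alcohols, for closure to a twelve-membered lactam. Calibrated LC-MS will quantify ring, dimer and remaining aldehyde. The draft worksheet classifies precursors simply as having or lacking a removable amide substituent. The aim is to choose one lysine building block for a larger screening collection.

We will analyze each substitution site separately, because pooling could hide opposite effects. The default building block will bear 2,4-dimethoxybenzyl on the lysine ε-nitrogen, introduced by reductive amination ahead of phosphonoacetylation. On the amide adjoining the aldehyde, this group can shut down closure, probably because obstruction overrides any favorable folding.

Since the generality of that contrast is uncertain, one amino alcohol will first be run with each placement and with neither. Selection will depend on moles of monomeric ring per mole of precursor. Persistent aldehyde will prompt a review of crowding around it.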